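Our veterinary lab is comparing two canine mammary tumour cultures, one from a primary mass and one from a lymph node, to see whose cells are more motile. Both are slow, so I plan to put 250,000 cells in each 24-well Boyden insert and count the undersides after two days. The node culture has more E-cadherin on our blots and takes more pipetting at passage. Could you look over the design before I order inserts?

Order extra inserts, because you need far fewer cells in each and a shorter run. The blot and the pipetting suggest that the node cells grip each other more tightly. Your load would carpet the membrane, where they could knit together and score as slower even if they are individually faster.

Make 20,000 cells per insert your main condition, with 200,000 as a crowded comparison. Try both cultures at 4, 8 and 16 hours, keeping within their doubling times. Check the tops under the microscope before swabbing, and settle on the shortest run that gives countable crossings while both sparse cultures are largely unclustered. If crossings are scarce, count every cell underneath and use those extra inserts before adding cells or time.

Then compare the node-to-primary ratio between densities at the same hour. A steady ratio suggests that crowding is unimportant. If it changes, report the two separately and rely on the sparse value for single-cell motility. I cannot predict which you will see, since the evidence for this effect is slim and may not carry over to dog cells.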